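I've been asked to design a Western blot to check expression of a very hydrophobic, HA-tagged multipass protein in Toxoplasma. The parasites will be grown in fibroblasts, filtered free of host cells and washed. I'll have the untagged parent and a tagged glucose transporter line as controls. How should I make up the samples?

Most people would worry about host protein swamping the lanes, but filtering and washing cover that.

What remains is choosing a temperature, where a hardy control can disguise harm to a more vulnerable target. Freezer-stored microsporidian spores, probably weakened in storage, can go on infecting a permissive worm after they stop infecting a marginal host.

My glucose transporter could be equally falsely reassuring, leaving me to write off an expressing line. In malaria parasites, a very hydrophobic protein can be lost from blots at just 37°C while others remain, probably by aggregating. I can only suspect that in Toxoplasma.

My first gel will therefore test it. After DNase I digestion, I'll add an equal volume of room-temperature 2× Laemmli buffer and incubate matched halves at room temperature and 37°C for 45 minutes, controls included. If warmth is a problem, the specific band should be clearer in the unwarmed half. If material allows only one condition, I'll use room temperature.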